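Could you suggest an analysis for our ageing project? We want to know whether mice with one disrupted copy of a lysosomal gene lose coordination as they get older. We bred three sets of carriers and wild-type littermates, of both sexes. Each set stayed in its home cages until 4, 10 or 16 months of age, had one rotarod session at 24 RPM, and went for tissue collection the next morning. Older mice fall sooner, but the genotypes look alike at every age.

You can analyse this as an ordinary cross-sectional experiment. Ageing projects become harder to interpret when the same mice return to the rod, because mutants may learn enough in early sessions to conceal a later impairment. Each of your animals had just one session, so even the oldest arrived without practice and that concern does not arise.

1. Plot latencies by trial and sex within each age, looking for differences that averaging would lose.
2. If the patterns are consistent, calculate one mean per mouse.
3. Fit genotype, age, sex and the genotype-by-age interaction, with litter as a random effect. If many trials reached the time limit, use a model for censored times on the individual trials.
4. Report the genotype difference and its 95% confidence interval at each age. The interaction tells you whether that difference changes with age.

If the intervals are tight around zero, conclude that carriers show no detectable loss of rotarod coordination beyond normal ageing through 16 months. Your existing animals are enough to support that reading.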